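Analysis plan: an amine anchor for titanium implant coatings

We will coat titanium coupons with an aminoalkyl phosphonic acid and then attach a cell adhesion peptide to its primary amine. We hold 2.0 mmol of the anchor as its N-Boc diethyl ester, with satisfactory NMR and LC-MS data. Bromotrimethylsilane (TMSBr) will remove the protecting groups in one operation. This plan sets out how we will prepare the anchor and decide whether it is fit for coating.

The main threat to purity is the ethyl bromide released by ester cleavage. It can alkylate the newly exposed amine at room temperature. Leaving out base is unreliable protection, because the anhydrous mixture may contain too little acid to keep the nitrogen protonated. We will therefore include 3-mercaptopropyl silica as a trap, together with triethylamine, which presumably activates the thiol.

The precedent covers only piperidines, so we will begin with 0.20 mmol of anchor. We will slurry it under nitrogen in dry acetonitrile with 0.80 mmol each of supported thiol and triethylamine, add 1.6 mmol of TMSBr at 0 °C, and stir at room temperature until LC-MS shows full deprotection. After filtration and evaporation, the residue will spend an hour in aqueous methanol. It will then be pooled with aqueous methanol washes of the silica and desalted by ion exchange.

Acceptance requires that the desalted anchor show neither a species 28 mass units heavier nor N-ethyl proton signals. A single phosphorus resonance will not suffice. If ethylation appears, we will use more thiol and a shorter reaction.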